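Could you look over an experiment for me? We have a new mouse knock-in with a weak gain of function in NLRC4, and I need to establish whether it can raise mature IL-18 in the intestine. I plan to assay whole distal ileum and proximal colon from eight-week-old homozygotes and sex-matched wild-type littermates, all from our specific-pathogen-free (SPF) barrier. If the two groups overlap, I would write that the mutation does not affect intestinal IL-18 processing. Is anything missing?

Overlap would support only "no detectable effect under SPF housing." Gut microbes sustain wild-type intestinal IL-18, and littermate matching leaves that baseline in place. NLRC4 V341A homozygotes can resemble controls in whole SPF intestine yet exceed them germ-free, when control IL-18 is almost gone. Why colonization closes the gap is unsettled. Your allele could behave differently, or even need microbes, so work in stages.

At the planned harvest, add serum IL-18, and blot whole tissue and colonic epithelium for precursor and mature forms. Epithelium may show precursor alone. If only serum or precursor differs, your line is a candidate for germ-free work.

For that, allow months. Have a gnotobiotic facility transfer heterozygous embryos into germ-free fosters and intercross the offspring in positive-pressure isolators. Compare age- and sex-matched homozygous and wild-type littermates under both housing conditions. Measure mature IL-18 per tissue weight by immunoassay, and confirm cleavage with one mouse per blot lane.

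Report each housing condition separately, and claim an excess in colonized gut only if the colonized mice show it.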